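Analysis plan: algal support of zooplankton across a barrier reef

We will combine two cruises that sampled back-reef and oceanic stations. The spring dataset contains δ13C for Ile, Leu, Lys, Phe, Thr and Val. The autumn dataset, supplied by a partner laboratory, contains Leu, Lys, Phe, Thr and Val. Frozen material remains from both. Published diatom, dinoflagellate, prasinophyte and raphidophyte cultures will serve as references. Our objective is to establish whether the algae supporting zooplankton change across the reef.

The isotopic distinction between two algal groups can reside largely in a single amino acid. In these references, diatoms and prasinophytes need Ile to separate, although all four groups withstand the removal of Lys. Reducing both cruises to their common columns would therefore endanger the expected contrast between diatom-like reef samples and prasinophyte-like oceanic samples.

Completing the panel. Our first priority is to measure Ile in the frozen autumn material. Spring samples will retain all six amino acids for source assignment in any event.

Centring. For each panel, we will calculate centred value = δ13C − the sample's mean across that panel, treating cultures and zooplankton identically. One centred column will be excluded from fitting. It is recoverable from the others, unlike an unmeasured amino acid.

Validation. We will fit linear discriminant models to the cultures under the six-member and five-member panels, recentring for each. Leave-one-out confusion will be reported for every pair. The decision to assign sources will depend on these pairwise errors, since a respectable total can mask one failed distinction. Evidence for the overlap is limited to one library and is unquantified, so this step will establish its severity.

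Contingency. If Ile cannot be obtained and the pair merges, autumn results will list diatoms and prasinophytes as one source. The cross-reef question will then be addressed through individual centred values. We predict higher Phe and lower Thr and Lys in back-reef samples, and make no prediction for Leu or Val.

Habitat classification. Should feeding location become the objective, we will train a separate model on zooplankton of known habitat, supplementing carbon values with Phe and Lys δ15N. Nitrogen will not be used alone, because reef and deep values are both elevated.

Interpretation. Samples distant from all culture clusters will be flagged, as the model must choose a class and has none for cyanobacteria. Assignments will be presented as similarity to cultures, with no inference of dietary fractions.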